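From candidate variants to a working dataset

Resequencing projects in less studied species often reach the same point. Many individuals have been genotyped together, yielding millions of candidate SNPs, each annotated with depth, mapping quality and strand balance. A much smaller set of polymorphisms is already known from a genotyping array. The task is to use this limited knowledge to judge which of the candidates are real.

Known polymorphisms make useful examples only where the present reads measure them well. GATK's variant quality score recalibration (VQSR) learns from the callset's annotations at training sites, then places its cutoff to retain a chosen fraction of truth sites. An unscreened array list harms both stages. Poorly called markers make artifacts look normal, and a 99.9% tranche must reach low enough to keep almost all of them. A small minority of bad markers can thus admit many spurious calls.

The remedy is to extract the markers from the raw calls and delete those with QD < 2, FS > 60, MQ < 40 or SOR > 3, checking these limits against the observed distributions. Assign the rest to both training and truth, with a prior near 13 for 95% confidence. Recalibrate the unfiltered callset and begin at 99.9% sensitivity.

Because the supporting evidence is indirect, compare against hard filtering and unscreened VQSR. After excluding universally shared SNPs, favor the set whose principal component clusters and linkage disequilibrium decay best match well-filtered, high-coverage data.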